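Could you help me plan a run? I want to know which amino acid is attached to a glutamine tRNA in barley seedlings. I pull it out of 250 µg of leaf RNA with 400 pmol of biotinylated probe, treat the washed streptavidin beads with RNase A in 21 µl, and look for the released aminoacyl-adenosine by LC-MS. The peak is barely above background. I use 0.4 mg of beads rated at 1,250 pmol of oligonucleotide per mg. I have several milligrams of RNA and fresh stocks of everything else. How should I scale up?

Scale up the leaf RNA and leave the beads at 0.4 mg. A sensible starting mass is 1.25 × probe amount ÷ rated capacity, which for you is 1.25 × 400 ÷ 1,250 = 0.4 mg. Your probe is already covered.

Doubling everything could backfire. Extra beads would capture little more, and in such a small digest, twice the pellet can cost over half the signal. They probably hinder digestion, though they may also hold on to product.

Try 500 µg of RNA with the same probe amount and digest volume. Expect a useful gain, although it may be less than double. Extra probe is a less dependable way to help.

Add a fixed amount of internal standard to a fixed aliquot of each quenched digest. Sum the 2′ and 3′ peak areas, divide by the standard's area, and multiply by total supernatant volume over aliquot volume.

Evidence for the bead penalty is narrow, so check 0.2, 0.4 and 0.8 mg in triplicate on one barley preparation. Adopt the lowest mass with near-maximal signal, then hold beads and RNA constant across samples.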